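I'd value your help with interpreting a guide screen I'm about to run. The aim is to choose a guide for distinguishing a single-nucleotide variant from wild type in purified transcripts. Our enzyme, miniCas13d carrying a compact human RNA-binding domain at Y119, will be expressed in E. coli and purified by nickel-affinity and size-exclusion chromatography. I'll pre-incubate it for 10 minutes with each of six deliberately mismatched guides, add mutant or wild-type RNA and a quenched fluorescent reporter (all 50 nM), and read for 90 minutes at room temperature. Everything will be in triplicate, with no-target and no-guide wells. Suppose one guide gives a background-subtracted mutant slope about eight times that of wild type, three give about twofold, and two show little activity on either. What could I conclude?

Deliberately mismatched guides were developed with natural Cas13 enzymes, and the approach relies on one mismatch being tolerated while a second, contributed by the wrong allele, sharply reduces activation. Your enzyme has an extra RNA-binding domain, so it could hold imperfect targets more tightly and narrow that gap. However, activation still depends on the guide-target duplex rearranging the nuclease domains, and you are screening with the fusion itself. Any stabilisation is already included in the measured ratios. It might contribute to the twofold results, but it would evidently be too small to erase discrimination by the best guide.

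The method also assumes that reporter cleavage comes from activated Cas13. RNase carried over from E. coli could add signal, but it would appear in your no-guide and no-target wells and would hardly favour one allele eightfold with just one guide. The two nearly inactive guides also argue against RNase arriving with either transcript.

Finally, slopes need to reflect rates. With only 50 nM reporter, a fast reaction could plateau well before 90 minutes, so use the early linear portion. Depletion would generally understate your best guide's advantage. If the wild-type slope is barely above background, the exact ratio will be imprecise, although the separation remains real.

You could conclude that the fusion supports guide-dependent discrimination of this variant and that the eightfold guide is the best of the six to take forward. Three guides discriminate modestly, and two are poorly active, plausibly because their designed mismatches cost too much even on the mutant. The eightfold figure applies to this enzyme with 50 nM purified transcripts at room temperature, which matches your aim. Detecting a rare variant in excess wild type would be a separate question.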